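A plant biochemist would naturally assume that briefly heating a raw biomass digest merely stops the enzyme. It can also remove much of the antibody signal for some dissolved cell wall sugars, probably by precipitating proteins attached to them.

Cell biologists heat serum just as casually. Doing so reduces the share of the signalling protein Wnt3a bound to a serum carrier, probably by harming that carrier, while large Wnt assemblies persist. Both routines silently change a sample's composition.

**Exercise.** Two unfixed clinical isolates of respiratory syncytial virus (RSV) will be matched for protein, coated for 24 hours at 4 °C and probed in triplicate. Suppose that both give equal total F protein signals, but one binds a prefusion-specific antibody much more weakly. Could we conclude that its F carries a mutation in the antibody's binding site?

**Solution.** A customary temperature step precedes the measurement, and such steps can deplete susceptible forms selectively. Chilling here replaces heating, prefusion F answers to the sugars or carrier complex, and total F is what persists. Unequal tolerance of cold could therefore masquerade as an altered binding site, so the conclusion doesn't follow.

Unlike the heating cases, this one isn't solved by staying cold. Many RSV isolates are less stable at 4 °C than at 20 °C, by an unknown mechanism, and a day can remove much prefusion signal without affecting total F. Coat fresh portions for one to two hours at 20 °C, probe immediately with both antibodies, and pursue a mutation only if the gap remains.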